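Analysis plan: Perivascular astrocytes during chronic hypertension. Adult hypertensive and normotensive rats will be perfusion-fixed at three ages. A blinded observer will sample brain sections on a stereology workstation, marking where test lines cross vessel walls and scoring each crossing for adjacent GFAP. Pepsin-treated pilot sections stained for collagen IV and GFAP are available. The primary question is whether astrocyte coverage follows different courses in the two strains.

Crossings will be defined by an independent vessel label, because GFAP-dense segments often escape collagen IV staining despite pepsin, even in healthy rats. Omitting them would understate coverage, possibly unequally between strains. Each animal's coverage will equal 100 × GFAP-apposed crossings / all crossings.

We will accept a label only if it persists through GFAP-dense segments and leaves GFAP comparable to conventionally fixed controls. Mouse evidence suggests that tomato lectin can fail the first requirement and fluorescent gelatin the second. Because the bias remains unquantified, a secondary analysis will use collagen-positive crossings alone.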